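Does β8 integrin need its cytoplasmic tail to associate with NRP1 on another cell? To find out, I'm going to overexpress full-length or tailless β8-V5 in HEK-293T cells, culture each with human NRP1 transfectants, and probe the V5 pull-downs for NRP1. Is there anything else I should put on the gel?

Yes, add versions in which the integrin cells also express rat Nrp1. Without added Nrp1, even full-length β8 brings down no detectable neighbouring NRP1, so blanks wouldn't prove cis-only binding or a tail requirement. The evidence is just unquantified blots of this pair, so run both designs.

Use a verified human-specific antibody, normalize to recovered β8, and include empty-vector neighbours and lysates pooled after separate lysis. Protein or plasmid transfer remains possible. Compare the tail constructs only where full-length β8 gives a band that both controls lack.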